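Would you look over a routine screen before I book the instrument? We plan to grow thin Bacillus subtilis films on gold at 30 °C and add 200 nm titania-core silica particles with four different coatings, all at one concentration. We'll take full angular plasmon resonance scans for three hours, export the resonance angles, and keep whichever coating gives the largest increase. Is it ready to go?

Your score assumes that the thing being entered stays put. If it gives way during exposure, material moves out of the detector's reach as new material moves in, and a measure of net gain can favour whichever treatment disturbs it least.

For you, that would mean biomass withdrawing from the few hundred nanometres above the gold and hiding the particles' arrival. With ceria-core silica, the angle can decrease for about eight hours with or without penetration, probably for this reason. The evidence is limited to one species, so for your system this is a suspicion, but you could end up keeping an inert coating.

Export the whole curves, with no scan-by-scan normalisation, and fit the minimum reflectivity too. It is likely to be the better early guide, because scatterers near the gold make the dip shallower. Don't rely on the waveguide feature, which can be indistinct and vanish mid-run. Inject after both signals flatten, subtract a particle-free control, and rank by sustained reflectivity gain across replicates. Before the full screen, run a 24–48 hour pilot with confocal imaging. If the readout transfers, coatings with an early gain should be the ones found at the base.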